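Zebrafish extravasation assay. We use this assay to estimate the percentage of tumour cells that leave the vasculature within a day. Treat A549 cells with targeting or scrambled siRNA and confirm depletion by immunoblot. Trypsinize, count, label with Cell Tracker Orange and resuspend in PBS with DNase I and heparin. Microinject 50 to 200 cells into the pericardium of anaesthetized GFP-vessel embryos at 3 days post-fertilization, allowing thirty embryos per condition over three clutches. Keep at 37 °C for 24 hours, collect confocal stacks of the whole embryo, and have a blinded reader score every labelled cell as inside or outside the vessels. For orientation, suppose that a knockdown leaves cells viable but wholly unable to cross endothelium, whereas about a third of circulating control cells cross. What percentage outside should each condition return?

I picture an A549 cell leaving the needle. It lands in the pericardial cavity, the fluid space around the heart, with myocardium and endocardium between it and the blood. It is already outside the vessels without having crossed anything. Over the following hours it probably settles, adheres and clumps with its neighbours. At 24 hours the reader correctly scores it as outside, whether or not it can cross endothelium.

Could this misplacement be just a small background? Some cells may enter the blood if the needle pierces the heart or its inflow, but nearly all would have to do so to give the intended readout. Nothing here confirms circulation or excludes the injection site. Even if half entered the blood directly, I would get roughly 67% outside for controls and 50% for knockdown. With a tenth entering, I would get about 93% and 90%.

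A cell left in the cavity must otherwise intravasate before it can extravasate. The knockdown would prevent that too, keeping those cells outside and possibly even reversing the small difference.

I therefore expect high, similar percentages outside in both conditions, approaching 100% with strictly pericardial delivery, rather than 33% and 0%. I would inject into the duct of Cuvier or another vessel, image shortly afterwards to select embryos with intravascular cells and no distal leakage, and score only the trunk and tail, excluding the pericardium, yolk and injection site. Controls should then return about 33% and the knockdown close to zero.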